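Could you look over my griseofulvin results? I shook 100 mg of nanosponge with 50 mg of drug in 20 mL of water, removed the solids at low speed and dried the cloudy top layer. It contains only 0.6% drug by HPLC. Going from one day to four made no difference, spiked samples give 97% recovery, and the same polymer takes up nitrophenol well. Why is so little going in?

My best bet is that too little drug dissolves, and that you are discarding the rest with the solids. Only dissolved drug can enter the network. Griseofulvin dissolves at only about 10 mg/L, so your 20 mL holds roughly 0.2 mg and the rest stays as crystals. Nitrophenol is far more soluble and fits a beta-cyclodextrin cavity well, whereas griseofulvin is bulky and binds poorly, so extra days won't help.

A slow spin removes the crystals, but also most of the polymer unless it is very fine. The cloudy layer may be just a few fines plus dissolved drug. Weigh what you dried and assay the pellet. If you recovered around 30 mg, the drug dissolved in the water alone would explain your 0.6%. To check uptake, shake 10 mg of polymer overnight in 10 mL of filtered, saturated drug solution, spin hard and compare the supernatant with a polymer-free control. A large drop points to the work-up, while little change means weak binding in water.

Either way, I'd switch to solvent loading. It weakens cavity binding, but having far more drug in solution can outweigh that. Ethanol is the usual first choice, but griseofulvin dissolves better in acetone. Check that a pinch of polymer neither dissolves nor turns sticky, then stir 100 mg with 200 mg of drug in 20 mL for 48 hours, capped, at room temperature in the dark. Filter, dry the solid and assay it, since the gain depends on drug and polymer. Save the filtrate, which holds most of the drug.

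For a set content, dissolve 20 mg of drug in 3 to 5 mL of acetone, add 180 mg of dry, finely ground polymer and stir capped for a few hours. Evaporate in the hood while mixing, then vacuum dry at 40 °C. Keeping everything gives 10% content by construction, so run 5% and 20% alongside. With either route, use powder XRD or DSC to find the highest level without crystals. Crystalline griseofulvin melts near 220 °C, and a physical mixture at the same ratio shows whether you could detect it. Avoid washing with solvent, which strips the drug out again.

Spike recovery doesn't prove that trapped drug is extracted, so check once with a second, sonicated methanol extraction. If crystals persist even at 5%, try ball milling drug and polymer together, or move to an HPMCAS solid dispersion if faster dissolution is the real goal.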